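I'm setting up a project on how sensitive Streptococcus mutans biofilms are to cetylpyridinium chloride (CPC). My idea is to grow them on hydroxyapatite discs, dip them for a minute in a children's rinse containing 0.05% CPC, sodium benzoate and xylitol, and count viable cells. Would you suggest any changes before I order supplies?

The sodium benzoate on that label stands out. It cuts CPC's activity against SARS-CoV-2 in vitro, and although that is unconfirmed in biofilms, you could mistake a weakened rinse for tolerant bacteria. Order pure CPC and start by dipping discs in a 0.05% solution. To check the additives, dip others in CPC plus benzoate and, separately, CPC plus xylitol, at rinse strength. Match pH, soil and dip time, and read extra survivors as interference. Judge the biofilms' sensitivity from the discs given CPC only.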